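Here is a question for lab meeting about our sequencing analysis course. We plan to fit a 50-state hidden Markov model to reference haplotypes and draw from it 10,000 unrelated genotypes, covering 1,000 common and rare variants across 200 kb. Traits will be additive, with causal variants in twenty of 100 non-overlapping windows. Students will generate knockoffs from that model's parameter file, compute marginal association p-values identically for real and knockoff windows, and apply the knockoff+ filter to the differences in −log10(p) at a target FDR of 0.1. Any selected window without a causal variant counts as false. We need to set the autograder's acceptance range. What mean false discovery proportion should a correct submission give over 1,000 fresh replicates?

The genotypes come from the fitted hidden Markov model, and the students build knockoffs from that same parameter file. How poorly fifty states capture real rare haplotypes therefore doesn't matter, because the model is the true distribution in this exercise. The individuals are independent, and the traits depend only on the designated causal variants plus noise.

Marginal p-values give me pause, since across only 200 kb a noncausal window can be strongly associated through linkage. But does that window have any advantage over its knockoff? The knockoff preserves the same correlations with causal variants elsewhere, so it inherits the same borrowed signal. With identical calculations on both, a null window's difference is equally likely to be positive or negative.

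Grouping could spoil this if windows shared variants, but they don't overlap. Swapping a whole null window with its knockoff is a legitimate exchange and flips only that window's statistic. The null signs thus behave as independent coin tosses, even with correlated magnitudes, and the grading definition of false matches the null being tested. The expected false discovery proportion is at most 0.1.

That is only a ceiling, however. Knockoff+ adds one to the count of negatives, so at this target it must select at least ten windows or none. If all twenty causal windows stand well clear, the filter can tolerate one negative and typically stops before the second, admitting about two false windows on average. That gives a mean proportion near 0.08. With weak effects, or knockoffs nearly identical to the originals under tight linkage, many replicates will select nothing and contribute zero. Effect sizes aren't specified, so a much lower mean could be entirely correct.

I expect a mean below 0.1, around 0.08 with high power and falling towards zero with low power. Over 1,000 replicates the simulation error should be about 0.003 or less, so I would accept 0 to 0.11. To catch submissions that simply select nothing, I would also require their mean number of true discoveries to agree with an instructor solution. I am very confident of the upper bound, and much less sure where beneath it the mean will land.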